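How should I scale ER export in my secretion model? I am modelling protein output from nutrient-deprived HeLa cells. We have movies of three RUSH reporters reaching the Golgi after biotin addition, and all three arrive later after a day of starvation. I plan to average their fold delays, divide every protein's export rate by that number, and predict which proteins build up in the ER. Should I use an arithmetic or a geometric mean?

Neither mean justifies a global factor yet. All three arrival times include biotin uptake and unhooking, so slower release could make your model predict backlogs that don't exist. After prolonged starvation, other assays can look normal while RUSH stays delayed.

First compare fed, 2-hour-starved and 24-hour-starved cells, using the short treatment to check that each assay detects slowing. Alongside RUSH, run two other cargoes:

1. Release a self-aggregating mutant FKBP cargo with 50 µM synthetic FKBP ligand in each condition's own medium. Fit its Golgi signal, scaled from baseline to peak, to 1 − exp(−kt).
2. Image endogenously SNAP-tagged ERGIC-53, which needs no trigger, every few seconds. Use the initial intensity slopes of new peripheral puncta as an export proxy.

Calculate starved-to-fed ratios with confidence intervals for each assay. Lower export throughout the model only if all three assays slow. If only RUSH does, the effect belongs to those cargoes or that assay. Evidence for recovery is limited, and the cause of the disagreement is unsettled, so base the model on your own time course.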